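It would be easy to read a flat nitric oxide signal as proof that retinal cells ignore red light. Yet the signal is flat in buffer without fuel, rises with pyruvate and falls with succinate, possibly because the fuels feed respiration at different points.

My other reading concerned archaea that oxidise ammonia. Given more ammonium without more pyruvate, they can stop growing early, probably because pyruvate gets spent clearing peroxide, and a harvest extrapolated from early growth comes out too high. The mechanisms differ, but neither prediction survives a change in nutrient supply.

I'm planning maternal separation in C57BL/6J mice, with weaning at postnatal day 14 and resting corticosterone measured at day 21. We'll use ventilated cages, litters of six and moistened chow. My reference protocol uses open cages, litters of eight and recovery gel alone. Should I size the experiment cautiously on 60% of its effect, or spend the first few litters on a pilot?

Again a number is being moved between feeding conditions, and if nutrition helped create it, it may not move at all. Weaning food is my version of the buffer, although the sparser food gives the larger response here. Even 60% would probably be a serious overestimate, and I'd waste a cohort.

I'll pilot. Low-protein, vitamin-free gel reduces weight and raises corticosterone, perhaps partly through malnutrition, but chow leaves both about normal. I'll compare several separated, chow-fed litters with normally reared ones, then calculate litters per group as 16 × (SD/difference)², taking the SD from litter means. If the difference is close to zero, I'll consider stress reactivity or behaviour instead.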